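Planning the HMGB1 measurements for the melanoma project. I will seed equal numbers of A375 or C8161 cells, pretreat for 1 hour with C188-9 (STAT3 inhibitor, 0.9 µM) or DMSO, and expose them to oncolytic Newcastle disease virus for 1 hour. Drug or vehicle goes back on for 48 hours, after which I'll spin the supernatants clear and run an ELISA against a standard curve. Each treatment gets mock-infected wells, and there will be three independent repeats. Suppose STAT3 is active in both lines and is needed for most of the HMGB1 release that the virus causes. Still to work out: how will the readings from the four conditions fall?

Let's start with what reaches the ELISA plate. HMGB1 normally sits in the nucleus, so healthy cells release little, while infected cells release much more as they die. If STAT3 is needed for most of that release, inhibiting it should remove much of the rise.

Now we ask what else differs between the wells. We seed equal numbers, but 48 hours of drug could slow growth, leaving less HMGB1 to release, or kill cells and add some. To mimic a large suppression, it would have to remove a similarly large share of the cells, and to reverse the order it would have to kill on a scale approaching the virus. Neither is likely at 0.9 µM, a modest dose for this compound. Counts and viability in the drug-treated mock wells will show us both.

Next, our samples contain culture medium and our standards may not. Any bovine HMGB1 from serum adds roughly the same amount to each well, so it cancels when we subtract the matching mock, though it would compress a fold change. A shared matrix effect could shift the absolute concentrations, but would leave the order intact.

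We might also wonder whether C188-9 hits something besides STAT3. It could, but that would have to boost release enough to offset losing the main pathway, which is unlikely at this dose. It matters more for attributing the effect, where a STAT3 knockdown would help, than for predicting it.

So in both lines we expect virus plus DMSO to read highest, virus plus C188-9 clearly lower, and the two mock conditions lowest and close together. The inhibited, infected wells will probably stay above mock, because some release is independent of STAT3 and inhibition may be incomplete. Absolute levels may differ between A375 and C8161, so we compare each against its own controls.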